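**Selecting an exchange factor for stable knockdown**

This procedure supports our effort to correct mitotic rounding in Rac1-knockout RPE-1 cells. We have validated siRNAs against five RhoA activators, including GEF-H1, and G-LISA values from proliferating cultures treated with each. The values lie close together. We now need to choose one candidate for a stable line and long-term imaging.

Bulk readings blend all cell cycle phases, so correcting a RhoA excess limited to G2 may scarcely change them.

1. Assay parental and knockout cells asynchronously, after double thymidine, and after RO-3306 (about 9 µM, 16–20 hours). This tests whether the excess lies in G2, which cannot be assumed for this line.
2. Repeat the knockdowns in the affected condition, checking DNA content and lysing without release to keep phases matched.
3. Choose the siRNA that brings activity nearest parental levels across three independent experiments.
4. Confirm restored rounding without synchronization, because arrest can change signaling.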